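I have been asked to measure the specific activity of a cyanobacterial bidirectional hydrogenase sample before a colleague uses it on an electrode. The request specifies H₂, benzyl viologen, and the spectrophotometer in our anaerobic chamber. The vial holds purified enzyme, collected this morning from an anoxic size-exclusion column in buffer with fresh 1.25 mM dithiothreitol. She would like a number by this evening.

Does this need any preparation first? I would worry if it were a cleared cell extract. Those can run slowly and stop early even under anoxic conditions, probably because small inhibitors or residual oxygen come along with the protein. I would then desalt anaerobically and add 2.5 mM reduced glutathione.

This protein, however, has just come off an anoxic sizing column, which has already separated it from the small molecules of the lysate. Its buffer also supplies fresh thiol. Another column would only dilute it, and I have no grounds to expect a gain from adding glutathione to purified enzyme.

I will run our ordinary assay. I will measure protein, add enzyme to H₂-equilibrated buffer containing 1 mM viologen at 30°C, and fit the linear stretch at 545 nm after any lag. The blank gets the same volume of column buffer.

Multiplying the corrected slope per minute by the volume in mL, then dividing by twice the absorbance per mM and by the milligrams added, gives her µmol H₂/min/mg.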